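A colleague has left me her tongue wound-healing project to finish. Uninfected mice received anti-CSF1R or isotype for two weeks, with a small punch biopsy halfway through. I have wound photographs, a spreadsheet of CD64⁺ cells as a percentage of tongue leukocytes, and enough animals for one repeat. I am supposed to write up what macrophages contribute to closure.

These percentages arise from whichever cells the digest released, pooled under one marker and divided by a leukocyte total that wounding changes. In tongue, that marker also captures Langerin⁺ dendritic cells, which are CD64-high despite expressing Zbtb46.

Nor can I assume the depletion seen in other organs. In acute tongue candidiasis, roughly four days of blockade strips out those dendritic cells while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells hold approximately steady. That is thinly documented, and two weeks without infection may differ, so I must measure afresh.

For the repeat, I will cross wounding with antibody or isotype to make four groups. After trimming muscle and mincing, I will use trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes, then strain without a gradient. Beads will give absolute numbers for each Langerin/CD11b quadrant of live CD45⁺CD11c⁺MHCII⁺ cells, with Ly6C⁺CCR2⁺ arrivals separated. I will also examine epithelial sheets and macrophages outside that gate. Until then, I can attribute any healing difference only to CSF1R blockade.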